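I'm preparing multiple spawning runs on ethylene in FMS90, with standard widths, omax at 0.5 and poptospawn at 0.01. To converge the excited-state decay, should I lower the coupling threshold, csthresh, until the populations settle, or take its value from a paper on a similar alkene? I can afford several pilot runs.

Lower it. You would be pushing one cutoff in one direction and trusting the limit, which can mislead when that cutoff also serves as an opposing test. Relaxing one requirement then tightens another.

In FMS90 that happens with omax. It is both the least overlap a child must have with its parent at spawning and the most it may have with existing functions after back-propagation. Values near 0.9 or 0.1 can therefore discard useful children and slow the decay.

Your omax, however, stays at 0.5, inside the recommended 0.4–0.6. The cutoff you are moving just decides when spawning is triggered, and it does converge as it decreases. Plot the coupling magnitudes along a few low-threshold pilots, choose a csthresh that catches the onset of each peak, and run with that.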